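How can something matter and yet make no difference? Malaria parasites need glucose to release male gametes, but manage perfectly in glucose-free medium with the usual serum. The serum carries enough sugar, so adding more tells you nothing.

Or take mice whose mutation boosts the immune signal IL-18. Their guts can match those of normal littermates until you raise both germ-free, probably because microbes induce the signal anyway. Each experiment has a second, uncounted source.

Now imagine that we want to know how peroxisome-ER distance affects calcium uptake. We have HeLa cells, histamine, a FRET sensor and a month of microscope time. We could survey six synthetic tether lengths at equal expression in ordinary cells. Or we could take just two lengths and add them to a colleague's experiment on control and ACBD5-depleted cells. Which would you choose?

Look for the second source, because it can shrink whatever difference you hope to see. ACBD5 is the cell's own tether, our serum or our microbes. With it present, the survey might tell us that any length will do. Indeed, two tethers can both raise normal uptake yet differ in rescuing depletion, probably because native contacts help the weaker one.

So join the colleague, include a non-bridging control, and compare both backgrounds. And here is something you couldn't deduce from parasites or mice: linkers can alter delivery to peroxisomes and where peroxisomes sit. Equal expression doesn't isolate distance. Match cells for tether signal on peroxisomes and for peroxisome position.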